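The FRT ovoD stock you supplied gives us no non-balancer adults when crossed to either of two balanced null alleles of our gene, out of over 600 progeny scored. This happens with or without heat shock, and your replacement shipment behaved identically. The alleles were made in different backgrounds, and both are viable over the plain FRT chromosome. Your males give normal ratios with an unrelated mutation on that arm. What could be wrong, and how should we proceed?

Our ovoD chromosome most likely carries a lethal lesion in your gene, either at an ovoD insertion site or as a separate mutation. Failure to complement two independent nulls points strongly to this, and your controls exclude heat shock and the FRT itself. If your gene is grainyhead (grh), this is expected with the common 2R FRT ovoD chromosome, probably because ovoD is inserted in grh. Because the chromosome is maintained in heterozygous males, a recessive lethal would go unnoticed, and another shipment won't help.

To confirm, cross the males to a small deficiency uncovering your gene and score about 100 progeny. The non-balancer class should again be missing. Meanwhile, I'd pursue these options in order:

- Obtain an independently derived ovoD insertion on that arm, if available, and test complementation first. The same stock from another supplier may share the lesion, and a different FRT site means recombining your alleles onto it.
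- Use the matching FRT with ubi-GFP and hs-FLP, giving larvae one to two hours at 37°C on two consecutive days. For grh, start here. GFP-negative germline clones are easy to identify in ovaries, but non-clone eggs are also laid, all loaded with maternal GFP. Use fathers without GFP and hand-pick the GFP-negative embryos before fixation, expecting a low yield.
- For bulk embryos, use maternal GAL4 with a germline-compatible shRNA, ideally testing two hairpins.

Avoid covering the lethality with an ordinary genomic rescue transgene, since it would also rescue your germline clones. Please send us the deficiency result so we can annotate the stock.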